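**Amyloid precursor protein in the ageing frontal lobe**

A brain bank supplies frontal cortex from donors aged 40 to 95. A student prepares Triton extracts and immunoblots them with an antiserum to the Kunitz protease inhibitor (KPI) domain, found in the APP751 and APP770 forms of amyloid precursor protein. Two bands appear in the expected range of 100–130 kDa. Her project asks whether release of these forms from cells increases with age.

Quantify only the upper KPI band, after confirming that it aligns with the upper bands detected by cleavage-specific antibodies to secreted APP (sAPPα and sAPPβ). Anti-KPI can reveal an additional band near 100 kDa that neither recognises, possibly immature APP or APLP2, and including it could distort an age trend. This observation rests on one antiserum, so verify it locally.

Report the result as pooled APP-KPI. Triton extracts retain full-length APP, which can run within the same upper band. Any claim of increased release therefore needs a matching rise with a cleavage-specific antibody.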